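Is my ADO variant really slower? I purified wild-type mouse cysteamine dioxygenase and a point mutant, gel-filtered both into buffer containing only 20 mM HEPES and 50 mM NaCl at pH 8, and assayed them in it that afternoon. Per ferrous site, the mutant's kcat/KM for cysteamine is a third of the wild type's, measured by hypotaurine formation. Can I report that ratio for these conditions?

A quick comparison can blame a mutation for a difference caused by glycerol. Concentrated glycerol activates ferrous mouse ADO toward cysteamine, raising kcat/KM roughly sevenfold at 55%, apparently by helping the substrate bind iron through both thiolate and amine. Ratios therefore mislead when the assays contain substantially different amounts of it.

Your proteins were both exchanged into the same glycerol-free buffer and assayed there, so that cannot explain your difference. Report the ratio as usual, with its uncertainty from replicates, and state the buffer and temperature.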